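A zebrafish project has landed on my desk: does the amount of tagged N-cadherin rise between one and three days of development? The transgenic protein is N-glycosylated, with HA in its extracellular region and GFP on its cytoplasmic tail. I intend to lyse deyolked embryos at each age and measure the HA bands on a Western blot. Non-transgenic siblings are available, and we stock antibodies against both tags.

The position of that HA tag needs attention before I collect a whole series. In HEK293-derived cells, an M3 muscarinic receptor variant with external HA and CLIP tags goes mostly undetected on denaturing blots with Roche anti-HA. The antibody shows a minor, faster band and misses the abundant, mature, N-glycosylated one. I can't assume a fish cadherin does likewise, but if it does, more complete processing in older embryos could look like falling expression.

So I'll run duplicate blots of the same lysates from both ages, with non-transgenic siblings alongside. One gets anti-HA and the other gets anti-GFP. After discounting anything also present in the sibling lanes, I'll compare which cadherin bands appear and what share of the signal each holds.

Matching bands in matching proportions will let me keep anti-HA. If HA drops or under-represents a band, I'll measure the series with anti-GFP, using a lysate dilution series to choose a linear loading and normalizing the background-subtracted signal to total protein.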